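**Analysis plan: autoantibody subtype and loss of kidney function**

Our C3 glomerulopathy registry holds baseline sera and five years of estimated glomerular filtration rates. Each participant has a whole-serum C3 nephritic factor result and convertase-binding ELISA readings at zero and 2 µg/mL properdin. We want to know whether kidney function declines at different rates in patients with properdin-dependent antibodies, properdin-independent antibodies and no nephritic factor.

The existing results cannot define these groups. Antibodies that stabilize only without properdin often remain ELISA-positive at 2 µg/mL. Their carriers would enter the independent group if sorted by ELISA, or the negative group if sorted by whole-serum activity. We will therefore retype everyone functionally before examining outcomes.

**Measurement.** Sera will be mixed equally with normal serum to restore C3. We will build convertases on rabbit erythrocytes under C5 blockade and develop lysis afterward. Time courses will run with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum.

**Scoring.** We will average lysis after controls reach background, at approximately 30 and 40 minutes without inhibitor and 50 and 60 minutes with it. Each average will be divided by that of matching pooled normal serum from the same run. Each condition's threshold will be the healthy donor mean ratio plus three standard deviations, after checking for outlying donors who may carry inhibited activity.

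**Assignment.** Participants will be classed as dependent if positive only with active properdin, independent if positive in both conditions, inhibited if positive only under blockade, and otherwise negative. Purified immunoglobulin in normal and properdin-depleted serum will provide confirmation. We will compare magnitudes, since weak activity in normal serum is compatible with inhibition.

**Supporting evidence.** ELISA convertases will be assembled with 0, 0.5, 1, 2, 4, 8 and 16 µg/mL properdin. After subtracting each sample's C3b-only signal and normalizing to zero properdin, we will fit three-parameter logistic curves. Half-maximal inhibitory concentrations and confidence intervals will be compared with locally typed references. Because no boundaries are validated, function will decide ambiguous cases.

**Outcome analysis.** We will compare filtration rate slopes across all four groups. Participants lacking serum for retesting will remain undetermined. Comparisons involving inhibited antibodies will be exploratory, as their clinical significance is unknown.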